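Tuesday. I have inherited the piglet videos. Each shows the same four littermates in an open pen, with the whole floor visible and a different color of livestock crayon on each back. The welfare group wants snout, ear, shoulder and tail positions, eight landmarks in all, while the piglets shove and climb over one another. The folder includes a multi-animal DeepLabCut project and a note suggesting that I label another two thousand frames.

Coordinates from a project like this come out of three stages: finding points, grouping them into piglets, and joining piglets over time. In a scrum the grouping and joining break down, and points vanish. Two thousand more frames would probably leave me with much the same holes.

What I can exploit is the crayon. If identity is part of each point's name, nothing needs assembling. I'll start a single-animal project (`multianimal=False`) with 32 body parts, from `orange_snout` to `purple_tail`, and connect the skeleton only within a piglet. I'll label all four by color, favoring pileups, in batches of roughly 200 frames until held-out performance flattens.

I can't assume that a trick tried mainly on mice carries over to pigs. I'll reserve some crowded and calm scenes, label them by hand, and ask what fraction of all my points each model recovers with the right place, part and piglet. Because the new model always answers, I also need to screen for jumps and impossible body lengths.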